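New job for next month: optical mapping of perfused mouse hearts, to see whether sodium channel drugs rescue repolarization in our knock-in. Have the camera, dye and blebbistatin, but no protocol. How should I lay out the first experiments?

Start with two or three wild-type hearts to get an hour of stable recordings, then compare genotypes, then add drugs.

Heparinize, cannulate within a few minutes, and perfuse oxygenated Tyrode's at 37 °C and 60 to 80 mmHg. After 15 minutes, add 5 to 10 µM blebbistatin, mixed into warm buffer to avoid crystals and shielded from blue light. Assuming your dye is di-4-ANEPPS, slowly inject about 1 mL at 5 to 10 µM, excite near 530 nm and collect above 600 nm at 1,000 frames per second or more.

Pace at twice threshold, using cycle lengths of 150, 120 and 100 ms where sinus rate allows. Measure APD80 and conduction velocity, since slowing reveals peak sodium current block. Illuminate for only a few seconds each time, and keep a temperature probe beside the heart, because cooling mimics your phenotype.

For rescue, record baseline, 15 minutes of drug, then washout. I'd begin with 10 µM mexiletine and confirm with 0.3 to 1 µM GS-967, which is more potent but washes out poorly. Don't rely on ranolazine as a positive control, since at 30 µM it can lengthen APs in isolated mouse myocytes, probably through other channels, though whole hearts may differ. Allow about six hearts per genotype, plus time-matched vehicle controls. Success is APD moving toward wild type with conduction preserved. If the genotypes look alike, ablate the AV node and pace more slowly to bring out late current effects.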